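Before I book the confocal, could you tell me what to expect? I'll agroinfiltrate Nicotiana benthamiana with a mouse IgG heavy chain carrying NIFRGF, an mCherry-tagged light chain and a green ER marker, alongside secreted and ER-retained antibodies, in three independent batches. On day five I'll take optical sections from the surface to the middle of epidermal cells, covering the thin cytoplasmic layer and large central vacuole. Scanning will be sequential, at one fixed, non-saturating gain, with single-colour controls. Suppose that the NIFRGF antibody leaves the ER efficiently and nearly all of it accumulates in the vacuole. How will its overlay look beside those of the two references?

I'd expect red and green to separate. The light chain assembles with the heavy chain and travels with it, so the NIFRGF antibody should fill the central vacuole with diffuse red, while the marker stays in the ER. mCherry tolerates vacuolar acidity well enough to remain visible.

Could that large red pool hide antibody in the neighbouring ER? The cytoplasm is thin, and in a mid-cell section some vacuolar signal will blur into it. But hiding a substantial pool would require the ER signal to be swamped in every plane. Your surface sections pass through the cortical ER with most vacuolar light rejected by the pinhole, and your detector isn't saturated. The volumes also work in your favour. Antibody in the vacuole is spread through most of the cell, whereas even a modest share confined to the ER would be concentrated into a recognizable network. The ER-retained reference shows you that pattern at the same gain, so masking shouldn't mislead you.

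That reference should give a yellow or orange cortical network, with matching red and green around the nucleus and in cytoplasmic strands, and a largely dark vacuole. The secreted antibody should trace the jigsaw outlines of the cells in red, in the apoplast just outside the green ER, again with little in the vacuole. It may show slight ER overlap from protein in transit.

With NIFRGF, mid-cell sections should show a broad, even red interior, possibly dimmer per pixel than the retained reference, bordered by a thin green rim and crossed by occasional green strands. Near the surface you'll see a mainly green network with very little yellow. The straightforward expectation holds: a red vacuole with separate green ER, readily distinguished from both references.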